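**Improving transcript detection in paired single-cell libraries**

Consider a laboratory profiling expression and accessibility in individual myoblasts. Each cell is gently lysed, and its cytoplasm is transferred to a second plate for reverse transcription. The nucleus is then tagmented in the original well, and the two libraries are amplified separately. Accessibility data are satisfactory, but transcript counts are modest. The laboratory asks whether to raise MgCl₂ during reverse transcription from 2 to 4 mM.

An ordinary titration is appropriate. Extra magnesium threatens accessibility data when reverse transcription shares a droplet with a tagmented nucleus, where leftover Tn5 and free adapters apparently generate off-peak reads. Here the cytoplasm leaves before Tn5 is added, and the RNA buffer never touches the nucleus. Decoy DNA and adapter blockers would therefore have nothing to suppress.

Assign comparable wells to 2, 3 and 4 mM, holding nucleotides constant because they bind magnesium. Compare unique transcripts per cell at equal sequencing depth, adopt the best concentration, and leave the accessibility protocol unchanged.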